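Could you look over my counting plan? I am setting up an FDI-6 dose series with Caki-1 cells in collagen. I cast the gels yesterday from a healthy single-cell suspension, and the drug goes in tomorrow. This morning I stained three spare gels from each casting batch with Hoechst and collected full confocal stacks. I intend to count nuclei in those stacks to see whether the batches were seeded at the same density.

Go ahead and count nuclei. That approach becomes misleading after a treatment fragments nuclei or removes their Hoechst signal, and cells must then be defined from a whole-cell stain. Your stacks were taken before any drug was added, so one nucleus per cell is a reasonable assumption.

Segment the nuclei in 3D with the same settings for all batches, split touching ones, and check a few outlines by eye. Divide each count by the imaged volume, then compare the batches using gels as your replicates.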